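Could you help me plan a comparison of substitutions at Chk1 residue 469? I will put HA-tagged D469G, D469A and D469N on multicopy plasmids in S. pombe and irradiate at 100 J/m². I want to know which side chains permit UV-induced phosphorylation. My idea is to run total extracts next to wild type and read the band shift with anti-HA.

Grow enough cells to immunoprecipitate from 10 mg of protein per condition, and test every nonshifting mutant with a phospho-S345 antibody. Your own panel shows why. D469G is phosphorylated although total extract shows no shift, whereas D469A stays negative even after immunoprecipitation. Your blot would group them together despite a perfect wild-type control.

1. Add S345A to the panel, and extract all strains, with and without UV, in the presence of phosphatase inhibitors.
2. Combine 10 mg of protein with 100 µL of F7 anti-HA in 500 µL. Rotate at 4°C for one hour, add 50 µL of protein A beads, and continue for one more.
3. Give three washes in lysis buffer and a five-minute boil in 120 µL of 2× Laemmli buffer.
4. Load 55 µL on each of two 8% gels. Detect phospho-S345 with SN252-1 and HA with Y11, each diluted 1:1000.

Credit a substitution with phosphorylation whenever an induced band, however slight, reproduces and is absent from S345A. Redo runs with weak recovery or faulty controls. Label well-recovered blanks beside a strong wild type "no detectable S345 phosphorylation."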